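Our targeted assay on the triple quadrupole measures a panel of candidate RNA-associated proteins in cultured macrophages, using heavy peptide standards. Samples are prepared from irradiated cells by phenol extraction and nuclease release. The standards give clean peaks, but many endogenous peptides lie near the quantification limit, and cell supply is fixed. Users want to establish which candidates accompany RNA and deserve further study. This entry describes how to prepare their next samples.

Each endogenous peak comes from protein that was linked to RNA, carried to the interphase and released by digestion. UV at 254 nm seems to link only a small proportion, so even a sensitive instrument receives little. Mild formaldehyde supplies much more, making the first step the decisive one.

1. Treat cells with 0.1% formaldehyde in PBS for 10 minutes at room temperature. Keep to this dose, because selectivity under stronger fixation is unproven.
2. Quench for 5 minutes with 125 mM glycine to stop further linking.
3. Lyse up to about 50 million cells in 1 mL TRIzol, add 200 µL chloroform, centrifuge and retain the interphase. Perform three separations altogether to clear free protein.
4. Precipitate with methanol and resuspend in 100 µL of 100 mM triethylammonium bicarbonate, 1 mM MgCl₂ and 1% SDS. Heat at 95 °C for 20 minutes to solubilize the material.
5. Cool, add 2 µg RNase A/T1 and incubate for two hours at 37 °C. Add another 2 µg overnight to finish removing the RNA.
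6. Separate once more and precipitate protein from the organic phase, where it moves once freed of RNA. Prepare peptides and add standards as usual.
7. Before committing valuable samples, run equal fractions from formaldehyde, UV, uncrosslinked and no-RNase preparations. Divide the formaldehyde signal by the UV signal, each normalized to its standard, to find your gain. Require RNase-dependent hnRNP C and SRSF1, with histone H3 and actin excluded. This check matters because existing support is a small HEK293T marker set.
8. Set aside glycoproteins, which reach the interphase independently of RNA. Do not reject proteins with RNA recognition motifs merely for appearing in the uncrosslinked control, as genuine binders can do so.
9. Follow up the important candidates with UV, because formaldehyde alone cannot distinguish a direct binder from its partner.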